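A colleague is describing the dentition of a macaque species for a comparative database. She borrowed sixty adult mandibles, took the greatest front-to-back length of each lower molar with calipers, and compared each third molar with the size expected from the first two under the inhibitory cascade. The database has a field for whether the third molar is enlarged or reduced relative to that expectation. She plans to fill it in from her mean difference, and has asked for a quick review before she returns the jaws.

Measure widths before the jaws go back, and run the comparison on crown area as well as length. A third molar can exceed its predicted length while falling short of its predicted area, or the reverse, because width need not change along the row as length does. Her entry could therefore depend on her choice of measure, and neither is established as the better one.

She should take replicate maximum buccolingual widths on the same teeth and multiply length by width to estimate area. For each monkey, she should calculate D = (M3 − 2M2 + M1)/M1 twice, once with the three lengths and once with the three areas. Bootstrapping individuals then gives a 95% interval for each mean.

An unqualified "enlarged" requires both intervals to lie above zero, and "reduced" requires both to lie below it. Otherwise the database needs two labeled entries, and she should examine width ratios before suggesting a developmental explanation. The measures may well agree in macaques, but lengths alone cannot show that.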